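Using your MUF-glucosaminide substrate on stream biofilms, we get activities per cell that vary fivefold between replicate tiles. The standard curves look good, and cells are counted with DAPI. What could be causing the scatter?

My best bet is the cell counts, since biofilm clumps and detaches unevenly. Compare activity and counts separately per square centimetre, then repeat both on subsamples of one slurry. If counts scatter, disperse with pyrophosphate and gentle sonication, and count at least 400 cells across 20 fields. Always take both measurements from the same slurry.

If activity scatters, check that rates are linear and substrate is saturating (try 50 to 500 µM). Also spike MUF into each tile's slurry, because standards in buffer miss quenching.

If subsamples agree and quench correction changes little, the tiles probably really differ. Fungi, grazers and enzymes retained in the matrix all contribute activity unrelated to bacterial counts. In that case, report activity per area and pool three to five tiles per replicate.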